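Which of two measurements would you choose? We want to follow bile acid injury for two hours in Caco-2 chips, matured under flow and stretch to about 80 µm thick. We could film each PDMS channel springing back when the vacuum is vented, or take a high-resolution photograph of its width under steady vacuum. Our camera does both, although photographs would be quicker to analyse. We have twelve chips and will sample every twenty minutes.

Both options read a soft layer through a stiff carrier, but they ask different things of it. A settled shape depends on stiffness, to which the layer may add next to nothing. The approach to that shape also depends on internal friction, to which it may add a good deal. Your photographs would therefore mostly describe PDMS, and could stay unchanged through serious injury, making the bile acid seem harmless.

I would film. Tissue like yours can stretch out the recoil time constant from roughly 0.7 to 1.0 s, with damage bringing it back down. The cause is probably damping, and labs don't all get the same result, so first check that a healthy spare chip recoils faster once stripped.

At each time point, hold about 10% strain until steady and vent abruptly. Capture five seconds or more at no fewer than ten frames per second, watching focus, and fit an exponential to the strain. Keep some chips untreated throughout. At the end, image junctions, trypsinize for an hour, confirm removal and film again with the pneumatics unchanged. Report each time constant against that chip's cell-free value as your measure of integrity.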